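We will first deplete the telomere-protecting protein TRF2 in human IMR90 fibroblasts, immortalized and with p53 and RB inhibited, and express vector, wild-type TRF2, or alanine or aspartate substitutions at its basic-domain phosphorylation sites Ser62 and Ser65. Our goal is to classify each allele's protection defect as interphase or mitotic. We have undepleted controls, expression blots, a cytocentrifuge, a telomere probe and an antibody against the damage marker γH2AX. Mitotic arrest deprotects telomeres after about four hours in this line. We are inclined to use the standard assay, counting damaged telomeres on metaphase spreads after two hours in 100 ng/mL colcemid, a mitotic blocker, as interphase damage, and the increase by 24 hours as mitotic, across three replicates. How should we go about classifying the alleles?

Damaged telomeres on a metaphase spread have two possible origins, since damage can be carried in from interphase or acquired during mitosis. With p53 and RB inhibited, cells bearing deprotected telomeres should keep dividing, so their loss from the metaphase population is a minor concern. Unequal expression could imitate a protection defect, but the blots and wild-type rescue address that.

The timing is more troublesome. A two-hour block reports interphase damage only if mitotic deprotection has not yet begun, and the four-hour delay describes cells with normal TRF2. That delay reflects how long protection withstands mitotic signaling, which is exactly what these alleles may alter. If phosphorylation of the basic domain helps release the telomere loop, aspartate substitutions could supply that step in advance. Telomeres might then remain protected throughout interphase yet open soon after mitotic entry. Partial depletion could shorten the delay as well. The two-hour count would be high, and a purely mitotic defect would be labeled interphase.

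Subtraction would compound the error. Early mitotic damage would be removed as baseline, while fewer intact telomeres would remain to become damaged by 24 hours. The most sensitive allele could therefore show the smallest increase. Neither replication nor undepleted controls would expose this, because the bias is systematic and specific to the allele.

The alleles should therefore be classified against a direct interphase measurement. Accelerated deprotection is not certain, but it is plausible enough to make the standard reading unsafe. For every construct and control, cytospin cells without colcemid and score telomeric γH2AX in interphase nuclei. Keep the two-hour and 24-hour spreads, adding a minimal block of about 20 to 30 minutes to reveal early onset. Compare each measurement with its counterpart in the wild-type rescue. Excess foci in nuclei indicate an interphase defect, whereas normal nuclei with excess metaphase damage indicate a mitotic defect, even at two hours. Elevated nuclear foci together with a faster rise during arrest indicate both.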